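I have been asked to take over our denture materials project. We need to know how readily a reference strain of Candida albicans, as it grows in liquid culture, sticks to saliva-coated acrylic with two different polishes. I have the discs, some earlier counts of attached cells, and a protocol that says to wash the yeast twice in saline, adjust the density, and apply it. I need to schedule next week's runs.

Those washes worry me. Candida carries Als adhesins, which respond to force, and vortexing activates it. In baker's yeast displaying Als5p, just one spin and gentle resuspension can increase binding by more than half. I don't know whether that size carries over, but our counts could partly reflect the centrifuge.

I'll grow the cells in a buffered medium that keeps them in yeast form, and equilibrate the discs in it too. I'll read density on a throwaway aliquot, dilute gently, and pipette culture slowly onto the discs. Contact will last a fixed ten minutes at most, followed by identical gentle rinses and counting.

For each polish, I'll compare untouched cells, cells spun and resuspended in their own medium, and spun cells vortexed for a minute, using triplicates from at least two cultures. The untouched count answers our question. Dividing the other two by it gives the pelleting effect and total inducibility.

If saline proves essential, I'll first require a mock transfer in culture medium to match the untouched count. I can't assume that resting washed cells resets them.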